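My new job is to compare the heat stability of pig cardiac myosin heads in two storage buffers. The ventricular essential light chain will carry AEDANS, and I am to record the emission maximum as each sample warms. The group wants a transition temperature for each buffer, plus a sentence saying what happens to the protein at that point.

The dye is on a chain that can come off, and that changes what I can say about a blue step. On skeletal heads, LC1 labelled in its C-terminal half gives such a step, and that chain is also about 5 nm bluer alone than attached. I can't assume the same for cardiac protein, but neither can I assume that leaving means going red.

So I need to hold back some labelled chain. I'll desalt it and the heads, since stray dye could redden a reference and hide the difference. In each buffer I'll scan free chain and unheated heads several times, at one temperature and with the same labelled residue. Then I'll warm the chain by itself.

If it never gets bluer than those heads, release alone can't make a blue step, and I'll look into burial or aggregation. If it does, I would need separate evidence that chains leave at the right moment, and in sufficient numbers, before naming release. Lacking that, my sentence will say that the label's surroundings change, through release, burial or both.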